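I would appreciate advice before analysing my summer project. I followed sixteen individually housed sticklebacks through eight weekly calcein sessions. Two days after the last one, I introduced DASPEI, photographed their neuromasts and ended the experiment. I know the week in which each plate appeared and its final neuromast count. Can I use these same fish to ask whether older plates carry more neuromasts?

Following the same sticklebacks with weekly stains can mislead when DASPEI is among them, because repeat exposure reportedly leaves neuromasts unreliably labelled. Results vary between labs, so check against stage-matched, first-time siblings if you ever repeat it.

Your fish received DASPEI only at the end, however, and weekly calcein works for about two months. Go ahead with the data you have. Plot each plate's neuromast count against weeks since its appearance, and fit the relationship allowing for segment position and fish identity. You do not need another cohort.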